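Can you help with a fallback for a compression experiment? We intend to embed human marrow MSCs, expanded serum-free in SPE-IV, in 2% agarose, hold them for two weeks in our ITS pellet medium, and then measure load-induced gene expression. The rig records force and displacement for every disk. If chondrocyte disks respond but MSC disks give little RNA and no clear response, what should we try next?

Poor platen contact is the usual suspect, but your force records will show whether each disk is loaded.

I would look earlier, at the fortnight that dispersed cells spend on a diet devised for aggregates. Cells deprived of neighbours and footholds may need extra help to survive, and an assay of function cannot by itself distinguish unresponsive cells from dead ones. Scant RNA would fit MSCs dying before loading begins. You could waste months adjusting strain, or wrongly call them insensitive to force.

These MSCs can die in agarose within ten days on ITS medium that sustains both pellets and embedded chondrocytes, although the mechanism is unsettled. Try adding 5% SPE-IV from casting through the final feed, preferably in your very first run. It preserves viability while allowing differentiation, on modest evidence so far. Use it in loaded and unloaded disks alike. Around day 10, stain undigested gels for live and dead cells beside a few unsupplemented ones, and confirm that the supplemented cells are alive before you change the loading.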